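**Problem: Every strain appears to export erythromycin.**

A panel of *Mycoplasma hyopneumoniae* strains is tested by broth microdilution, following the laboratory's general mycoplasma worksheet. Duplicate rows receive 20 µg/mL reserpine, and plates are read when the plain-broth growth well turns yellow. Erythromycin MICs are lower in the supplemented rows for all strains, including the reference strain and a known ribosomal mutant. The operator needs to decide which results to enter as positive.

A color MIC records acid production, so it can fall whenever an additive slows the cells. Reserpine does this to *M. hyopneumoniae* at 20 µg/mL, despite its use at that level in related species. The resulting error is of unknown size and cannot be subtracted. Enter none of these results yet.

**Remedy:** Repeat at 5 µg/mL. This can leave growth intact while efflux-associated MICs still fall by tens to hundreds of times. Simply halving the original dose may not be enough.

**Verification:** Few strains have been characterized, so test yours.

1. Omit erythromycin and inoculate approximately 10⁶ CFU/mL into solvent-matched broths containing 0, 5, 10 and 20 µg/mL reserpine.
2. Inspect when the zero-dose broth turns, usually near 48 hours. Reject any concentration that lags, and retain the highest remaining one. Extend the series downward if all lag.
3. Confirm matching growth in susceptible and resistant strains by counts on drug-free agar at 24, 48, 72 and 96 hours.

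**Scoring:** Require normal reserpine-only and solvent-only wells for each strain. Record probable efflux when reserpine reproducibly brings the MIC to one quarter or less. A target mutant that no longer shifts argues against nonspecific inhibition, although no negative result rules efflux out.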